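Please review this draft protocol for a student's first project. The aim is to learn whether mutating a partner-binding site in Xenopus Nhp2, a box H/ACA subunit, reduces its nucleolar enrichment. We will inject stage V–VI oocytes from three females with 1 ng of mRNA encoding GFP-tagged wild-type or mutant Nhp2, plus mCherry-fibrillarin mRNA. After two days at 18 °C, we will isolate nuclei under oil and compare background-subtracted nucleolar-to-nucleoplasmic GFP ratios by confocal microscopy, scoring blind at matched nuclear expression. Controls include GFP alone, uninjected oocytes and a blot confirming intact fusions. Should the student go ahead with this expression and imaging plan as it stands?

We want the ratio to reflect how well each Nhp2 variant is retained in nucleoli, so let's follow the protein there. Stage V–VI oocytes translate injected mRNA efficiently, and two days at 18 °C is a normal allowance for expression, fluorophore maturation and nuclear entry. Their many large nucleoli are easy to measure, and isolation under oil keeps soluble nucleoplasmic protein in place. That matters because leakage into aqueous buffer would corrupt our denominator.

Next we ask whether new Nhp2 can find partners in a cell already stocked with maternal complexes. Excess fusion could saturate the available sites and raise the nucleoplasmic signal, compressing the difference between variants. But a nanogram is an ordinary dose, and comparing at matched nuclear expression stops unequal loading from masquerading as a mutant effect. Wild type against GFP alone also shows us directly whether we have enrichment to lose. The same comparison would expose a tag that prevented targeting.

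Could the mutant look depleted because it is degraded or poorly imported? Cleavage would release diffuse GFP, which the blot addresses, while poor import is handled by using a ratio within the nucleus at matched levels. Fibrillarin lets us outline nucleoli independently of GFP, so we won't overlook those with weak enrichment. It belongs to the box C/D machinery, so it shouldn't compete directly for Nhp2's partners, and both groups receive it. Uninjected oocytes give us autofluorescence, and three females provide biological replication, with the variants compared within each female.

Nhp2 might also be retained through RNA binding even when its partner site is lost. That would be a legitimate answer, since we are asking whether the mutation reduces enrichment, without claiming to measure complex assembly.

None of these leaves an appreciable risk of a misleading comparison. The student should go ahead with the plan as it stands.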